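An immunologist would naturally assume that poorly mobile macrophages must be scarce at a site of inflammation. Yet a mouse's abdominal cavity can hold the usual number, possibly because sluggish arrival is offset by sluggish departure. The general point is that occupancy reflects two rates, and cannot by itself reveal either.

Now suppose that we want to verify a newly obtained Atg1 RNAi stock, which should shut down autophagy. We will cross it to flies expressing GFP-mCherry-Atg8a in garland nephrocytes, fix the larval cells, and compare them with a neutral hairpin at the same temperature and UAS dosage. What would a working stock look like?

Notice that we too are judging movement by occupancy. Obstruct the way out of any pool, and it can stay full or swell while traffic collapses. Our reporter molecules are the macrophages, and autophagic digestion is their way out. But nothing need cancel here, because the driver keeps supplying reporter. These cells probably digest it very fast, so I would expect effective knockdown to brighten them. Anyone waiting for fluorescence to disappear might discard a good stock.

So don't hunt for big autophagosomes or trust the patchy mCherry. Measure whole-cell GFP, subtract background, and normalise each animal to the controls. Down means more autophagy, and up means less. Laboratories have had mixed results, so check alongside your stock that Atg5 RNAi goes up and Tor RNAi goes down.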